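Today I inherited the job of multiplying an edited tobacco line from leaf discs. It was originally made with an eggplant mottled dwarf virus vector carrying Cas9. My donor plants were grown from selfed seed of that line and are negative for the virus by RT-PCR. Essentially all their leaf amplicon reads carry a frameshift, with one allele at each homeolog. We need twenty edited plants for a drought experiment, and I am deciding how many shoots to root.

I should root twenty shoots plus my usual spares for culture losses. Expecting edited plants at only half the leaf editing frequency makes sense for freshly infected tissue, such as a tobacco rootstock under an inoculated scion. Those leaves are mosaics, and their uninfected, mostly unedited cells apparently regenerate better. My donors inherited their edits through seed and test virus-free, so every cell carries the same mutations and there is no unedited population to take over. I will regenerate normally and expect essentially every shoot to be edited.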